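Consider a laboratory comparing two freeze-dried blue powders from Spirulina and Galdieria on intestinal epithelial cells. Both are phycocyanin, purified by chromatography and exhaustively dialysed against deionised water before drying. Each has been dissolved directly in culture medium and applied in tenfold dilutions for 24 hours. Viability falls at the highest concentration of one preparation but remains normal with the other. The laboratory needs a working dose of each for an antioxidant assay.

An ordinary dose-response experiment is sufficient here. Extra preparation is needed when a powder consists of whole dried algae, because growth-medium residues dry onto the cells and dissolve into the extract. Such biomass should be washed in isotonic medium before disruption, or its toxicity may be greatly overstated. These proteins, however, were purified and dialysed before drying, which removed the medium salts and other small solutes. They also contain no cells to pellet, so an attempted wash would merely dissolve the sample.

Prepare fresh stocks directly in medium and protect them from light. For the preparation that reduced viability, test twofold steps between the last tolerated concentration and the first harmful one. For the other, confirm tolerance at the highest concentration the assay requires. Use replicate wells, untreated controls and the full 24-hour exposure. Include cell-free blanks at every dose, because phycocyanin absorbs light and fluoresces.

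Select a dose comfortably within the tolerated range, such as half the limit, and verify viability there. A reproducible difference can be reported as a difference between the two protein preparations.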